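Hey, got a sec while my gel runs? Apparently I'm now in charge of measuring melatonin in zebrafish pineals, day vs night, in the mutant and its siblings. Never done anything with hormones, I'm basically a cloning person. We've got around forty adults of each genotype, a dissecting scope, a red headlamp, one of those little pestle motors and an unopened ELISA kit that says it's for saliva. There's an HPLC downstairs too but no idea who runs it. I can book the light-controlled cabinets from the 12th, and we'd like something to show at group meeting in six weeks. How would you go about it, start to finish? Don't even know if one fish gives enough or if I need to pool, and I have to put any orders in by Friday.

I'd use the ELISA on single pineals. One should be plenty at night, though daytime values may fall below detection. Saliva kits are sensitive, but need checking with tissue extracts.

By Friday, order two more matching kits, methanol, fine forceps and low-bind tubes, and check that your animal protocol covers this. Practice on spare fish now, because the pineal is tiny and often comes away with the skull roof.

From the 12th, give the fish two weeks on 14 hours light, 10 dark. Meanwhile, pilot three spare fish each at midday and mid-dark. Homogenize each gland in 200 µL cold methanol, spin, dry the supernatant and redissolve in 250 µL of kit-compatible buffer. Run neat, 1:5 and 1:25, looking for agreement after dilution correction and 80 to 120% recovery of a spike. If night signals are weak, pool three glands.

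Then collect ten fish per genotype per time, balanced for sex, across two days. Euthanize in ice water, dissect immediately, freeze on dry ice and keep fin clips. At night, use only dim red light, including at the scope, since light quickly suppresses melatonin. Dissecting is harder that way and lost tissue reads as less hormone, so check that each gland is whole before freezing, exclude incomplete ones and note how many per group.

Assay duplicates with groups mixed across plates, report pg per gland, and test the genotype by time interaction. Only chase the HPLC if the pilot fails, and ask whether it has fluorescence or electrochemical detection.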